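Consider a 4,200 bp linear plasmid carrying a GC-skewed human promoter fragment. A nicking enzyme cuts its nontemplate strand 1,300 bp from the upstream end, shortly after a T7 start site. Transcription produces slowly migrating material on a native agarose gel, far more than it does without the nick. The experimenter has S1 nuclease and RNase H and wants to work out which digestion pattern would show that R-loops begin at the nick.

Put RNase H and S1 in the same reaction, and expect more breakage than with S1 alone. This follows from the state of each strand.

In an intact R-loop, the displaced strand is held at both ends and reanneals when the RNA goes, so RNase H erases S1 sensitivity. Here it has a free end and can fold on itself, apparently through ordinary hairpins. S1 alone can trim this flap, mainly removing the slow material, but the hybrid shields the template and holds the molecule together. Once RNase H removes the RNA, a folded flap returns slowly or never. S1 can then cut through a template gap of roughly 100–200 nucleotides.

For length L, nick position n and a hybrid ending h beyond the nick, the gap runs from n to n + h. The upstream product is therefore n = 1,300 bp, and it is sharp because the nick is fixed. The downstream product is L − n − h, about 2,700–2,800 bp, and it is smeared because h varies. Most molecules lack an R-loop and stay full length.

The procedure follows from this model.

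1. Predict folding of the nontemplate DNA beyond the nick. Stronger folding favors forks, with no established threshold.
2. Confirm near-complete nicking and check that the linearized plasmid gives separable products.
3. Titrate S1 until it barely cuts nicked, untranscribed DNA, since it can cleave opposite a nick.
4. Treat nicked and unnicked DNA, transcribed and untranscribed, with neither enzyme, each alone, and both. Strong products should require nicking, transcription and both enzymes.
5. If digesting sequentially, vary the delay and retain a simultaneous reaction, because gaps may close.
6. Verify hybrid removal through loss of the S9.6 supershift. If possible, look for surviving forks by atomic force microscopy.

The model rests on one region in vitro, and gap lifetimes are unmeasured, so let these controls decide whether it fits this insert.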